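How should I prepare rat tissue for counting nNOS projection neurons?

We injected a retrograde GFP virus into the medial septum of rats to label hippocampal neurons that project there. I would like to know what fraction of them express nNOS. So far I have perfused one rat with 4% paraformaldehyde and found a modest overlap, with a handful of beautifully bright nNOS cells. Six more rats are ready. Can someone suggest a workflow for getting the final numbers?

Counting that first brain as it stands could make you label many nNOS-expressing neurons as negative. Fixation in 4% paraformaldehyde (PFA) can hide the protein, probably by masking epitopes, and you might lose around half the positives. Your bright cells don't show that weaker ones are detectable. Lower the concentration as well as the time, since a shorter 4% post-fix may not restore anything.

1. Make 1% PFA in 0.1 M phosphate buffer, pH 7.4. Keep 4% away from this tissue at every stage, including perfusion.
2. Pilot the timing. Deeply anesthetize and decapitate a rat, then immerse small hippocampal blocks at 4°C for one, two or four hours. These times are unvalidated starting points. Keep the shortest that preserves GFP and morphology right through the block.
3. Put a matching block in 4% PFA for comparison.
4. Rinse promptly. The tissue will be soft, so embed it in agarose for the vibratome, or cryoprotect and freeze it. Cut at about 50 µm and stain all conditions together.
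5. Keep stimulation history alike across rats, because recent activation may alter staining.
6. Use thin confocal planes to verify that signal is inside each GFP cell. Light fixation brings out nNOS in pyramidal cells and their dendrites, so don't treat them as negative controls.
7. Calculate 100 × double-positive somata / all GFP somata for each rat, and give the fixation with it. Look along the processes too. They can stain when the soma doesn't, so your figure is a lower bound.

The evidence is thin and the size estimate applies to mice, which is why step 3 matters for your species and antibody. It is also unsettled how much comes from concentration versus time, or whether immersion beats perfusion. Save separate, more strongly fixed tissue if you need fine morphology or other antigens.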